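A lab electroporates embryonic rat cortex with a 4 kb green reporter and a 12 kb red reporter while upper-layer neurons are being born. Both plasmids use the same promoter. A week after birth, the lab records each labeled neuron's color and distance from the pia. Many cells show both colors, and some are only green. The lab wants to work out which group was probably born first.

Start with delivery. Tissue appears to sieve DNA like a gel, so small, supercoiled plasmids travel farthest. Both reporters therefore reach the ventricular surface, but mainly green reaches older cells already leaving. Surface cells produce later-born neurons, which overtake their predecessors. It follows that green-only neurons should be older and deeper, and red neurons younger and more superficial, although dilution would predict early, deep red cells.

This mechanism is inferred from expression in mice, so check it. Within each rat, subtract double-positive mean depth from green-only mean depth. Expect a positive difference that disappears when length and supercoiling are matched.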